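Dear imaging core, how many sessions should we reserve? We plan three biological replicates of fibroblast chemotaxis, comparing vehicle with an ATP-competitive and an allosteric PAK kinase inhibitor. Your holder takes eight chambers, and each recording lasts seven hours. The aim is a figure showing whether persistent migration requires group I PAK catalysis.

The count depends on a gap in the design: both drugs switch their target off without taking it away. An enzyme in that condition can go on assembling other proteins, sometimes excessively, and chemically unrelated inhibitors will then produce the same side effect through the correct target.

For fibroblast PAK, the likely result is a scaffold that overdrives PI3K and blunts the response to outside cues. Your replicates could agree beautifully on a requirement that isn't there. This isn't seen consistently between labs, so allow time to check.

Please reserve one pilot session and six tracking sessions. In the pilot, compare each drug with vehicle for spreading and cortactin rings, counting at least 100 cells per replicate, and blot for phospho-AKT and total AKT alongside. Include co-treatment with the PI3K inhibitor LY294002, starting at 10 µM, to confirm that any excess signalling disappears while PAK stays inhibited.

Each tracking session then holds vehicle, one PAK inhibitor, LY294002 and both, with and without a gradient. Two inhibitors in triplicate make six sessions, each with an extra hour for pretreatment. Co-inhibition can rescue gradient-induced persistence, so, provided cells still respond in LY294002 alone, build your figure around whether the PAK defect survives it.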